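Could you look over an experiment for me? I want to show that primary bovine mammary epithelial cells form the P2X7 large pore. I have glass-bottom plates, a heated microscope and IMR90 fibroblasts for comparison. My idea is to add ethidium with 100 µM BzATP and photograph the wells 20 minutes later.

Add separate TO-PRO-3 wells, and film the whole period. In human corneal HCLE monolayers, a fibroblast-like ethidium count conceals delayed uptake and undetectable entry of this larger dye, so your bovine cells need checking. Compare starting times and positive fractions, scoring attached cells only. Include vehicle and a selective P2X7 antagonist, and fix the assay unless IMR90 shows blockable uptake of both dyes. The same behavior in your cells supports the pore. Should ethidium alone enter, say exactly that, give your conditions, and leave the pore unassigned.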